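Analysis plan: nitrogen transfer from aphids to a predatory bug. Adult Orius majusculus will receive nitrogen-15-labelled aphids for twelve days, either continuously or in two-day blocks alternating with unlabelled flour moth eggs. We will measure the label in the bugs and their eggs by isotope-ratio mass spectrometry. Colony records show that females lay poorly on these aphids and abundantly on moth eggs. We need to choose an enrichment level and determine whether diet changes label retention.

Expected label intake, relative to continuous aphid feeding, will be calculated as r × f. Here f is the fraction of time with aphids, and r is consumption per aphid block divided by consumption over the same interval on aphids alone.

The schedule by itself predicts 50%. However, bugs fresh from rich food can largely wait out two days of poor prey, apparently on reserves, while the aphid-only animals are persistently underfed. We will therefore assume r = 0.3 and choose an enrichment detectable at 0.3 × 0.5 = 15% of reference intake.

Because that ratio has narrow support, a three-cycle pilot will replace it. Both groups will receive equal, surplus aphid numbers, with half the alternating replicates starting on each food. We will count survivors at every change, record bug deaths, and correct for losses in predator-free dishes.

Recovered label will be expressed per aphid consumed, provided carcasses are emptied equally in both groups. Dividing by days of access would make reduced feeding look like poor retention.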